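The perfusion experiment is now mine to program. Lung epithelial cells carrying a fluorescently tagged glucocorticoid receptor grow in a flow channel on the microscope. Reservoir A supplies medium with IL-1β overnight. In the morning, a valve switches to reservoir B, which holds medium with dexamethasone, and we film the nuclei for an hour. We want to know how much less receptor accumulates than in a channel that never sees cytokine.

Turning that valve flushes out the IL-1β just as filming starts. Its effect seems to depend on prior exposure plus continued presence, so the two channels could look alike despite a whole night of treatment. I will load reservoir B with the same IL-1β concentration as A, and run separate channels with cytokine in A only, B only and neither. A drop of roughly 30% is plausible only with uninterrupted cytokine. That figure may not transfer to tagged receptor under flow, which comparing these four channels will let me check.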